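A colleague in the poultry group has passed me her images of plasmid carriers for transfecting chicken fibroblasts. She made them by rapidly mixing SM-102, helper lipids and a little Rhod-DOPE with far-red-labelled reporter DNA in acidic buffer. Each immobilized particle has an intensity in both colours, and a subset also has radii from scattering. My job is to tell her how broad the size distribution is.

My first thought is to take the square root of rhodamine brightness, since phospholipids belong in the shell. But this phospholipid carries a negative charge, and it was present while the SM-102 was protonated and condensing the DNA. It could easily have been swept into the core too. If so, brightness follows volume, and a square root would stretch a true twofold spread in radius to about 2.8-fold.

I'll start from volume scaling. That expectation comes from MC3 with mRNA, though, and the mechanism is unproven, so her lipid and cargo need their own check.

Using the sized subset, I'll set aside DNA-free particles, correct for any decay of illumination with height, and fit log rhodamine against log radius to get the slope b. I expect about 3. Each remaining radius is then r = r_ref × (I/I_ref)^(1/b), with the reference point taken from that line.

If DNA loading is uniform, DNA/rhodamine should also barely change with size. I'll ask her for a fluorescent PEG-lipid batch as well, because it should report area and return a slope near 2.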